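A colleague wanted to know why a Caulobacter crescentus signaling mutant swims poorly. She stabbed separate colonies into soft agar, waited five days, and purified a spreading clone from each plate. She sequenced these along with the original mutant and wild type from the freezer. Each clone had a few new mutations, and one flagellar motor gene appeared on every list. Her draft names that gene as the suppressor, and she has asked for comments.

The conclusion is premature. Recurrence shows that the motor gene was selected, but soft agar also rewards faster spreading in healthy cells. Her freezer wild type never faced that selection.

She should sequence edge isolates from independent wild-type colonies given the same five days, then remove each parent's variants. If the motor gene changes there too, at any position, it probably reflects assay adaptation, although it could still contribute. She should then check whether the mutations she passed over are confined to the mutant background and share a pathway. Those are better candidates, pending reconstruction.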